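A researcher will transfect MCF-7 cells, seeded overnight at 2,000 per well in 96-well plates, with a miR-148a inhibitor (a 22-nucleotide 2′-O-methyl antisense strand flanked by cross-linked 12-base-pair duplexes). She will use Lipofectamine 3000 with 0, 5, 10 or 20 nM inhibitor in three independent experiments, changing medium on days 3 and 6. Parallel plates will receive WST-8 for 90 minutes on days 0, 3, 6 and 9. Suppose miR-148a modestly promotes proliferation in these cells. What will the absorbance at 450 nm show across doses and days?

The cross-linked flanking duplexes protect the antisense strand from nucleases and stabilise its binding to miR-148a, allowing sustained inhibition at low doses. Could that structure itself slow growth? Twelve-base-pair duplexes are well short of the roughly 30 needed to activate PKR, 2′-O-methyl groups tend to dampen innate RNA sensing, and 5–20 nM is a low exposure. Substantial toxicity is therefore unlikely. A matched scrambled inhibitor would document specificity, but any slight nonspecific slowing would leave the predicted order unchanged.

WST-8 absorbance reflects the number of metabolically active cells. Readings should be low and equal on day 0, then rise in every group, somewhat more slowly with inhibitor. Differences will be slight on day 3 and clearer by day 6, as the small change in growth rate compounds. They should persist on day 9, although they may narrow as controls reach confluence and division dilutes the inhibitor.

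Expect the highest absorbance at 0 nM and modest, progressively larger reductions at 5, 10 and 20 nM, with the upper doses converging if inhibition saturates.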